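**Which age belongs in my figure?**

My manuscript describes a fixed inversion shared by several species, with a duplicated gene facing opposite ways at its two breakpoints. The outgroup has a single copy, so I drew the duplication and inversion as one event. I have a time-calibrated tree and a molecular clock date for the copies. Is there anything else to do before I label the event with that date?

**Best answer**

Yes, redraw the inversion as a bar running from the carriers' split with their nearest noncarriers to the carriers' common ancestor.

Your gene may have doubled in tandem after the outgroup left, with an inversion later carrying one copy away backwards. The result resembles a single staggered-break event, and this route is too common for parsimony to settle things.

Label the clock date "approximate maximum, assuming no later gene conversion." Promote it to the inversion's age only if it falls within the bar and aligning both breakpoints reveals an arbitrarily copied stretch, such as shared noncoding sequence with truncated genes.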